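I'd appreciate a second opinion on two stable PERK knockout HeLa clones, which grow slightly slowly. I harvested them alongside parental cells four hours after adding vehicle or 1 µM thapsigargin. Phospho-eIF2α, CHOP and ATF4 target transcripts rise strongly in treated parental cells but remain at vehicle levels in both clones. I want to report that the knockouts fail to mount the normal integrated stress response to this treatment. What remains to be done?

Flat markers can mislead when you are looking for faint, chronic activation in adapted cells. You are testing a strong, four-hour challenge, and your parental cells display exactly the response in question, so blots and transcripts are suitable.

Repeat the experiment on three separate days. Normalize phospho-eIF2α to total eIF2α and transcripts to stable reference genes, then compare drug-induced changes between genotypes. Re-express PERK to confirm that induction returns. If the pattern holds, report that the normal acute response to thapsigargin requires PERK in these cells.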